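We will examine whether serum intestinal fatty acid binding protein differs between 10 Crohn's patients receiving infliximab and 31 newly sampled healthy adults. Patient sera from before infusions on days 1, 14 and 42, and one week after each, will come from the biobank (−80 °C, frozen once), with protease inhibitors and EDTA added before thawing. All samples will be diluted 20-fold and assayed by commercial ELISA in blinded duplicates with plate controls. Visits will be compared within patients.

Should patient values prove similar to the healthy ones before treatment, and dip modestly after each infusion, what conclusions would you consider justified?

I-FABP is a small, soluble protein released by damaged enterocytes, mainly in the small intestine. It clears rapidly, so the ELISA reflects recent epithelial injury. Loss of antibody recognition on freezing could in principle make biobanked sera read low, but storage at −80 °C with a single thaw is routine for such proteins and unlikely to conceal a substantial elevation. All patient visits also share this handling, so it would not produce a dip after each infusion. Blinded duplicates and plate controls further support the comparison.

The justified conclusion is that pretreatment I-FABP was not detectably raised in these patients, making it an unpromising marker of Crohn's disease in this group. With ten patients, the difference should be reported with its confidence interval, since a modest one remains possible. Repeated dips, if supported by the paired analysis, would show that I-FABP falls in the week after infliximab. That is consistent with reduced enterocyte injury during treatment, although it does not by itself establish causation or mucosal healing.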